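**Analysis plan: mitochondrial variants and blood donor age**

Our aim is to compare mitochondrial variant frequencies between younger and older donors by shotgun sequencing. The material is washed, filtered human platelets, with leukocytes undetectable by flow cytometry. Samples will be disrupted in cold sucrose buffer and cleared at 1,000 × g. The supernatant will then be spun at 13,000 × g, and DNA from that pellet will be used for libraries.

An extra, tuned spin is useful when nuclear DNA survives low-speed clearing and sediments with mitochondria, as happens in homogenized moth thorax. Platelets have no nuclei, and these preparations contain no detectable leukocytes, so there is no appreciable nuclear material to remove. Another spin would only risk losing mitochondria. We will use the two spins as proposed, each for 10 minutes at 4 °C, and extract the 13,000 × g pellet. Reads will be aligned to the human reference, and mitochondrial variant frequencies will be compared between age groups.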